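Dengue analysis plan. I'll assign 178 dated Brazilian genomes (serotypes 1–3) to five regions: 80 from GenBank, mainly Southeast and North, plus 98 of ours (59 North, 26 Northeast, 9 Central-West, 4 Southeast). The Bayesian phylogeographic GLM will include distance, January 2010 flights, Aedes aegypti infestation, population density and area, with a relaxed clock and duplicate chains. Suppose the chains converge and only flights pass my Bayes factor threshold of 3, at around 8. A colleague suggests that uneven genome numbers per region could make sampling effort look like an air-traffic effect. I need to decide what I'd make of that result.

Your colleague's mechanism is real: discrete phylogeography tends to infer more movement involving heavily sampled regions, and converged chains don't remove that. To manufacture a flight effect, though, the sampling pattern has to resemble the flight matrix more than it resembles your other predictors.

Here the match is poor. Your best-sampled region is almost certainly the North, with 59 genomes plus a large GenBank share, yet it carries comparatively little air traffic. Sampling should inflate northern links, whereas the busiest routes connect the Southeast with the Northeast, South and Central-West. Since the North is also the largest and least densely populated region, area or density would more naturally absorb that distortion. The Southeast is both well sampled and the hub, so some bias could favour flights, but northern oversampling and the nearly absent South work against them. These errors won't cancel exactly, but flights are an unlikely net beneficiary.

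The two sources may also differ in age. If GenBank supplies older Southeast genomes and yours are recent, the Southeast could look like an exporter. That would require marked separation within lineages, and older northern GenBank genomes would temper it. Your sampling dates will show this quickly.

Assuming a positive coefficient, I'd read the result as moderate evidence that dengue movement tracks air connectivity, and unlikely to be mainly a sampling artefact. Adding origin and destination sample counts as predictors is a cheap way to answer your colleague. Keep the claim proportionate: a Bayes factor of 8 across ten region pairs supports an association, without separating flying from other travel along the same corridors.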